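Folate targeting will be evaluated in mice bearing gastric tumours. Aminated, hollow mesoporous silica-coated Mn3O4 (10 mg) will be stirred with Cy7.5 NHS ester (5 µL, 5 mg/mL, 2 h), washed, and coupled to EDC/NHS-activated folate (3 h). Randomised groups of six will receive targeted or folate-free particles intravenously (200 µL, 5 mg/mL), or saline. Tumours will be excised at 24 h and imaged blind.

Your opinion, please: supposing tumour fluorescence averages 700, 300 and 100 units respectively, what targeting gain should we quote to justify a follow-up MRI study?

Cy7.5 NHS ester forms stable amide bonds with amines on the silica, and folate is then coupled to the amines that remain. The dye input is 25 µg, or roughly 30 nmol, whereas 10 mg of aminated silica typically carries amines in the micromole range, leaving ample sites for folate. Fluorescence from an excised tumour is the sum of the particle signal and the tissue and instrument background, which the saline group measures.

Attachment to a surface can change a dye's brightness, but this would distort the targeting ratio only if the change differed substantially between the formulations. Here both carry the same dye, attached by the same chemistry before folate is added, so a shared change cancels. The labelling is sparse, which limits self-quenching, and folate does not absorb in the near infrared where Cy7.5 is excited and emits. Covalent attachment also helps keep the signal with the particles. Fluorescence is therefore a reasonable measure of their relative accumulation.

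Subtracting the saline background leaves 600 units for targeted particles and 200 for folate-free particles. **The gain to quote is (700 − 100)/(300 − 100), or threefold.** The raw ratio of about 2.3 understates it because both readings include background. The folate-free signal represents passive accumulation, and the additional 400 units are the benefit associated with folate modification.

A suitable statement is that folate conjugation increased background-corrected tumour fluorescence approximately threefold at 24 hours, with six mice per group. Show the individual values and give a confidence interval that includes variation in all three groups. Provided the difference is reasonably consistent across animals, this randomised, blinded comparison is a sound basis for the MRI study, which will establish how much contrast the extra accumulation provides.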